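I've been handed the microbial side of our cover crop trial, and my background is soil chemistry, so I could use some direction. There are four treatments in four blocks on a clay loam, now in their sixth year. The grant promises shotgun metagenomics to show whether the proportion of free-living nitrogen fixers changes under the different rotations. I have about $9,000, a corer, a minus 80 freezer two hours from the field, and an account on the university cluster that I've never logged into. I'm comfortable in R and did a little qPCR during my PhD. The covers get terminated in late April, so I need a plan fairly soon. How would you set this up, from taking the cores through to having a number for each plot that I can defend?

I'd sequence one composite per plot and report nitrogenase genes per genome, which measures fixation potential.

1. Before termination, pool 15 cores per plot (0 to 10 cm), cleaning the corer between plots. Transport subsamples on dry ice.
2. Extract with PowerSoil Pro, including a blank, a mock community and four duplicates.
3. Order 50 million 2x150 pairs each, since fixers are scarce. Budget roughly $6,000.
4. Ask cluster support now for help running fastp and DIAMOND. Count nifH, nifD and nifK, including decoys such as bchL, bchX, nifE and nifN to absorb false matches.
5. Divide length-corrected counts by single-copy gene coverage. Fixers need all three genes, so check that abundances and taxa roughly agree. If not, suspect false matches, report each and provisionally favour the lower, taxonomically plausible values.
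6. Fit treatment plus block to each gene's log ratios, claiming a trend only if all three agree. Report confidence intervals, since four blocks will only reveal large differences.

If counts are sparse, cross-check with nifH qPCR.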